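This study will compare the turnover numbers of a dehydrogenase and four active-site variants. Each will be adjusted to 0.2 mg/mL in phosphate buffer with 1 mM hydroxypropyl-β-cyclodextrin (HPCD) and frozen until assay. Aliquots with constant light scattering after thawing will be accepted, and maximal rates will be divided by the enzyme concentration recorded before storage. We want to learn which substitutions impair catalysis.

The concentration in the denominator predates freezing, and constant scattering cannot validate it. Aggregates that have ceased growing give a flat trace even after near-total precipitation, so a freeze-sensitive variant could be mistaken for a poor catalyst. Submillimolar HPCD helps some proteins, but glutamate dehydrogenase in phosphate requires 75 mM despite a flat trace at 1 mM. We will therefore regard each variant's recovery as unknown.

Each protein will be frozen without additive and with HPCD or sorbitol at 0.1, 1, 10, 50, 75 and 100 mM. After thawing and centrifugation, we will compute the precipitated fraction, 1 − A/A₀, from the 280 nm absorbances of the supernatant (A) and a matched, never-frozen control (A₀). Storage will use the lowest dose that prevents precipitation of all five.

Because solubility does not establish function, sedimentation velocity and specific activity will be compared with never-frozen material. Turnover numbers will use the measured soluble concentration, and we will attribute a deficit to a substitution only in preparations that pass both checks.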